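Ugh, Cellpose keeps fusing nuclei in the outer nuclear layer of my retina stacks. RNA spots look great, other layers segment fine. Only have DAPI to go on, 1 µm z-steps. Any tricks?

Try setting the diameter by hand and segmenting the ONL separately. Photoreceptor nuclei are smaller and more tightly packed than the rest, so settings that suit other layers often merge them. Measure a dozen (roughly 4 to 6 µm in mouse), convert to pixels and test that value and one about 20% smaller on a small crop.

Then run a single plane in 2D to see where the fusion happens. If that looks good, the problem is in z, where 1 µm steps barely sample the gaps. Turn off do_3D and stitch the 2D masks, starting with stitch_threshold at 0.5 and raising it if nuclei chain into columns. If you stay with full 3D, set anisotropy to your z-step divided by the xy pixel size.

If nuclei already fuse in 2D, raise cellprob_threshold from 0 to 1 or 2 and compare the nuclei and cyto3 models, if your version offers them. Mouse rods have a bright central chromocenter and a dim rim, which can confuse pretrained models. The most dependable fix is to correct a few hundred nuclei in the GUI and fine-tune, labeling every nucleus in each crop and holding back another retina for testing. In adult mouse, you can also use those chromocenters as seeds for a 3D watershed, since rods generally have one each. Check cones separately because they have several. Either way, flag masks near twice the median volume to catch remaining doublets.

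If it still won't cooperate, report spots per ONL volume or divide by a nuclear count. That may be the better measurement anyway, because much photoreceptor mRNA sits in the inner segments and spots between packed nuclei are hard to assign.

For the next batch, use 0.3 to 0.5 µm steps with a high-NA immersion lens and keep DAPI unsaturated. A lamin B1 stain will outline individual nuclei if it survives your FISH protocol.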